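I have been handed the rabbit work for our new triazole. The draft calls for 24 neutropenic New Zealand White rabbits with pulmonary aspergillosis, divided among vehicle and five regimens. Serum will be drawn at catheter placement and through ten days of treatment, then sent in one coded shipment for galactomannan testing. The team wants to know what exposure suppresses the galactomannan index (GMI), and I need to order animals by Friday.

That single shipment means nobody sees a baseline until the rabbits are dead. Some uninfected rabbits have a persistently high GMI, even above 3. They would pass for treatment failures and tend to inflate our target. Subtracting baseline is unreliable because high background masks change, especially near saturation. I need those results while I can still replace animals.

First I will arrange reserves. Enrolling N when a fraction p fail means screening N/(1 − p) on average, so 36 if a third fail. That fraction is poorly established, the cause is unknown, and screening itself is untested, so I will check our first delivery before buying many extras.

I will bleed and assay during acclimatization, ahead of catheter surgery. The cutoff gets fixed beforehand, starting from 0.5 and checked against our uninfected stock. Positives get a fresh bleed, and persistent positives get replaced. Within a day before inoculation I will test again, and nobody randomizes until I have read the results. Any positives mean testing feed, bedding, fluids, and antibiotics.

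The coded shipment can still carry the sera taken before the first dose, every one to two days afterward, and at euthanasia. Rabbits that first turn positive after inoculation stay in. If a baseline-positive rabbit gets dosed, I will drop its GMI blind to treatment, keep its pharmacokinetics, and report exclusions by group.

A linked pharmacokinetic-pharmacodynamic model will give each rabbit's exposure X, final GMI, and area under the GMI curve. For both responses I will fit E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, half-maximal exposure X50, and slope H. Dose fractionation will select the exposure measure, and a licensed drug at human exposures will benchmark the target.

Finally, I will confirm that controls start low and rise, check flat, high profiles against baselines and lungs, and refit with excluded rabbits restored.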